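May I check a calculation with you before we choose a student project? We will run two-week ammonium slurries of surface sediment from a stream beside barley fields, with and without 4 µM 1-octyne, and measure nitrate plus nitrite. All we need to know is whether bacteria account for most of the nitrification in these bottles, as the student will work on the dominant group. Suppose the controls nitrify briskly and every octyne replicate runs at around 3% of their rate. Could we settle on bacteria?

The rate under octyne contains the archaeal activity plus any bacterial activity that escapes inhibition, so it sets an upper limit on what archaea contribute. That matters when the rate is substantial, as you would ordinarily expect in shallow stream slurries. Bacteria continue to grow there under the standard dose, and calling the remainder archaeal overcredits the archaea. You would then need to track bacterial amoA in both treatments before assigning it.

In the case you describe, there is hardly any remainder to misassign. Your controls are active, and octyne removes about 97% of their production. If some of the last 3% were bacterial, the case for bacteria would only be stronger. Neither gene counts nor a higher dose could alter your choice.

Calculate each rate from the accumulation of nitrate plus nitrite, subtract the octyne mean from the control mean, and report the difference with its replicate variation in the ordinary way. With that result, conclude that archaea play a minor part in these bottles and give the student the bacteria.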